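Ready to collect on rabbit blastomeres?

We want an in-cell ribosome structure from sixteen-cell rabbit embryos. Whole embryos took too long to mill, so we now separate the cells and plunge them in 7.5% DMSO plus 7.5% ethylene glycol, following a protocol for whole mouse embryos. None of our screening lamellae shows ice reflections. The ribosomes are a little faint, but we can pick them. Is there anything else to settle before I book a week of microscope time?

Find out how little cryoprotectant your cells need. Your recipe was meant for an 80 µm specimen. Any surplus reduces protein contrast against the solvent and impairs alignment, yet gives equally clean ice.

Isolated 6/8-cell mouse blastomeres, about 35 µm wide, vitrify reliably in 2.33% of each agent, while 1.75% is insufficient. Rabbit cells may need more, especially if larger, so treat this mouse procedure as a starting point.

1. Remove the zona with about 10 seconds in acidic Tyrode's, then wash five times in KSOM. Rabbit coverings differ, so keep your own removal method and medium if they work.
2. Treat with 0.5% trypsin and 1 mM EDTA in PBS at 37°C for at most 2 minutes.
3. Give five quick washes in PBS with 4% BSA and 0.5 mM EDTA, and separate the cells there. A 50 µm pipette suits mouse cells.
4. Equilibrate for 3 minutes in 1.75% of each agent, then 3 minutes in 2.33%. Also prepare batches ending at, say, 1.75%, 3.5% and 5%.
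5. Load 2–3 µL onto glow-discharged 200-mesh gold R2/2 grids. Keep cells apart, as close neighbours freeze worst.
6. Blot for about 6 seconds at 25°C and 95% humidity and plunge into ethane, ideally within ten minutes of starting dissociation.
7. Mill several cells per dose and **keep the lowest dose that is consistently vitreous**.

How much resolution the dose alone buys is unknown. Check by comparing contrast at matched thickness and defocus, then plotting 1/d² against ln N for resolution d and particle count N. The slope is 2/B, and smaller B is better. Extend the line to your target and divide by particles per embryo to size your experiment.

Finally, check for handling damage. Reaggregated cells should form blastocysts, and your average should agree with an intact-cell map.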